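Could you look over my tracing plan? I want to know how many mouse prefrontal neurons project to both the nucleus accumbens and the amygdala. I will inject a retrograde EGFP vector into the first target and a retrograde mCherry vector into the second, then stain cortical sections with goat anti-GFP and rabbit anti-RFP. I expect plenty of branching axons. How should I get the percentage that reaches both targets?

Most people would count yellow cell bodies and take the presence of red-only neighbors as proof of a specific stain. That reasoning fails in fixed cortical cultures, where one goat anti-EGFP and rabbit anti-RFP combination leaves dsRed cells red-only but makes EGFP-only cells double-positive, presumably because the anti-RFP recognizes EGFP. If that carries over to mCherry staining in sections, accumbens-only neurons would look like the branching cells you expect.

1. Prepare sections from animals injected with only the EGFP vector, and from others injected with only mCherry.
2. Stain both with every primary and secondary, alongside your experimental sections, and use identical imaging settings.
3. Inspect the EGFP-only neurons for red. If they have it, move to another antibody combination, put that whole set through the same controls, and restain.

Should you have no other antibodies, try native mCherry fluorescence in spare sections without the red stain, running the same controls and confirming that dim neurons remain visible.

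Count dual projections with the method that leaves EGFP-only neurons free of red and detects mCherry-only neurons cleanly.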